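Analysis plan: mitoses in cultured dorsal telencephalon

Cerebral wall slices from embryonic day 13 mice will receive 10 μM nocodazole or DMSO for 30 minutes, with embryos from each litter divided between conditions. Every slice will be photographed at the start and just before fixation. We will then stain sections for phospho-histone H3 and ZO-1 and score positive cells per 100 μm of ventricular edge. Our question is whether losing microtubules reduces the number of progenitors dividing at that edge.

Multiply each treated density by the measured lengthening of the apical surface before comparing conditions. Without microtubules, the wall thins and its apical surface can lengthen about 1.2–1.3-fold. An unchanged number of mitoses then gives a density roughly 20% lower.

1. Trace the curved apical edge between the same landmarks in both photographs, along the sectioning direction.
2. Calculate s as the nocodazole after/before length ratio divided by the DMSO ratio.
3. Calculate corrected density = s × 100 × count / traced length in μm.
4. Report raw density, s and corrected density, including the error of s in the comparison.

We will confirm spreading from en face ZO-1 outlines in spare tissue. If mean endfoot area indicates equal expansion in both directions, fixed-thickness sections require s², which could reverse the result.

Only the remaining difference will be interpreted. A deficit would fit impaired apical nuclear migration, but nocodazole can also delay mitotic exit, so measuring blocked arrivals requires live tracking. Reports of expansion differ among laboratories, and we will therefore use only our own measured factor.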